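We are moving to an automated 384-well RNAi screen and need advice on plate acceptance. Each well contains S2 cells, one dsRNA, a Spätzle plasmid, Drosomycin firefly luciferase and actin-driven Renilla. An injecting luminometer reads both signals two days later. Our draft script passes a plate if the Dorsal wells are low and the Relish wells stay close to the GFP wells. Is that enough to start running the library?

That script could reject your good plates. Spätzle-driven Drosomycin activity in S2 cells can need Relish as well as Dorsal, even when upstream Imd components are dispensable. Low Relish wells alone are therefore no evidence of contaminated dispensers or off-target silencing.

Rewrite the rule so that a plate passes when MyD88 wells approach the uninduced level and Kenny or Imd wells remain near the induced level. Leave Relish out of the decision.

Because not every laboratory sees the same dependence, set your cutoffs from a pilot plate. Include MyD88, Dorsal and Relish, which you should expect to read low, and Dif, PGRP-LC, Imd, Tab2 and Kenny, which should stay high. Add GFP dsRNA wells with and without Spätzle. Have the script divide firefly by Renilla, divide that ratio by the induced GFP ratio, and multiply by 100.

An inactive dsRNA would also stay high, so verify on a companion plate that the Imd-side reagents suppress Attacin A reporter induction after four hours with heat-killed E. coli. If those upstream reagents also lower the Spätzle response, look for stray Imd stimulation before committing the library.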